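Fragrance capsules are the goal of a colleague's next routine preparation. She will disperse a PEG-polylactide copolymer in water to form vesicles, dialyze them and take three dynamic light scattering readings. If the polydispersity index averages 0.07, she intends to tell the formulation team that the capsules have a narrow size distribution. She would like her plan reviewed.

That reading would support only a provisional description. In aqueous PHPMA-based copolymer dispersions, sphere and vesicle mixtures can give the same low index as uniform vesicles. Whether PEG-polylactide does likewise is unsettled.

She should inspect several transmission electron microscopy fields and drop the claim if shapes are mixed or sizes vary widely. Otherwise, she should fit small-angle X-ray scattering data with a vesicle model, and tell the team "narrow" once the standard deviation of the mid-membrane radius proves to be about 15% of the mean or less.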